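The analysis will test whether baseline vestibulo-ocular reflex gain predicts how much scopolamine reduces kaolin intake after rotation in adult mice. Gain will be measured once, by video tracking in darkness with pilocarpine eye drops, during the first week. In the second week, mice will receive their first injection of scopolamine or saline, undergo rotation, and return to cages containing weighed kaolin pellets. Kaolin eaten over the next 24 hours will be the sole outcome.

Eye preparation would need revisiting if mice were tracked in darkness under systemic scopolamine, when pilocarpine alone, by anecdotal evidence, leaves the pupil too wide. That design would call for piloting added brimonidine 0.2%/timolol 0.5%, with identical drops across groups. Here, all eye recordings finish days before the first injection, so scopolamine cannot affect them. We will therefore use pilocarpine alone in every mouse, apply our ordinary tracking quality criteria, and regress kaolin intake on treatment, baseline gain and their interaction.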